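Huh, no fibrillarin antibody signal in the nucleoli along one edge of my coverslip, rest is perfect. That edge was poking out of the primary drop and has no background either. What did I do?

That edge almost certainly just didn't get primary antibody. It was outside the drop, and losing the background along with the nucleolar signal fits that well. Drying more often leaves a bright, messy rim. The rest is perfect, so your antibody and protocol are fine.

You can use this coverslip. Exclude that edge and image well inside the stained area, leaving a field or two of margin, because cells near the boundary may be only partly labelled and would skew intensity measurements.

Next time, put the drop on flat Parafilm and lower the coverslip onto it cells down, one edge first to avoid bubbles. About 30 to 50 µl covers a 12 or 13 mm round, and about 100 µl covers a 22 mm square. Check that liquid reaches the whole rim, then incubate in a level, closed box with wet tissue. Afterwards, pipette a little PBS at the edge to float the coverslip up, so you don't scrape off cells when lifting it.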